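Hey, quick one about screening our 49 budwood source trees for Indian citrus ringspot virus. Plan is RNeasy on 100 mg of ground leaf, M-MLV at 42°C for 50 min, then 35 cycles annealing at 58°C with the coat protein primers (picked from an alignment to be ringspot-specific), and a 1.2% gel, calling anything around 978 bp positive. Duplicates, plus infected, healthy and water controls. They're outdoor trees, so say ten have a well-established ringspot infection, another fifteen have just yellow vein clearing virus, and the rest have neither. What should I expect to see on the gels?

Let's start with the fifteen yellow vein clearing trees, since they're the likeliest source of false positives. That virus is a close relative with a coat protein gene of essentially the same length, so if it amplified, we couldn't tell the bands apart. But both primers would have to bind and extend on it. The two genes differ at roughly a quarter or more of their positions, and these primers were chosen to discriminate. With several mismatches, especially near a 3′ end, amplification at 58°C is unlikely. A chance 978 bp product from citrus or other field material is less likely still.

Could we miss real infections? Titre varies around the canopy and can fall in hot weather, but 35 cycles gives us plenty of margin for established infections, particularly if we pool leaves from several branches in mild weather.

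So we should expect a band at about 978 bp in both duplicates from the ten ringspot trees and in the infected control. The fifteen yellow vein clearing trees, the other 24 trees, and the healthy and water controls should be blank at that size, perhaps with some primer dimer near the bottom. Those fifteen will pass this screen while still being unfit for budwood, so they need their own test.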